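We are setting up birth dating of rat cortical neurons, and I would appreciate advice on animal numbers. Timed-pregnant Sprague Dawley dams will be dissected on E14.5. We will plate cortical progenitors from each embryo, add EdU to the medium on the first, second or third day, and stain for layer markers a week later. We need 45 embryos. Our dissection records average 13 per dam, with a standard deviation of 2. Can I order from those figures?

You can use those records as they stand. Colony figures become doubtful when a pregnant rat is injected with more than about 25 mg/kg EdU and carries to term, because embryos can be lost in the intervening days. In that design, you would lower the dose before buying more animals. Your EdU goes into the culture medium after dissection, so it cannot affect how many embryos a dam provides.

Make the ordinary calculation. For roughly 95% assurance, choose the smallest number of pregnant dams, n, for which n × 13 − 1.645 × 2 × √n reaches 45. Three dams give about 33 embryos, and four give just over 45. Order four confirmed-pregnant dams, or add your customary allowance if the supplier does not confirm pregnancy. No correction for treatment losses is needed.

At plating, spread cells from each litter across all three labeling days, so that differences between litters are not mistaken for effects of timing. Then carry on with your usual culture and staining protocol.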